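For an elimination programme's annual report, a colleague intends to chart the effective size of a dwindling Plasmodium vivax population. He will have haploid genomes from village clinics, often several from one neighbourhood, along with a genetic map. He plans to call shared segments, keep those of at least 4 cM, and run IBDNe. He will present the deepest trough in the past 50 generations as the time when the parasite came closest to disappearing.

The last step needs changing, because a trough can appear without any crash. In simulated shrinking populations of P. falciparum, one often forms around generation 20, partly from segments whose common ancestor lived under 1.5 generations ago. Taking those out makes it much shallower. They are long, so his 4 cM minimum keeps them.

Findings are mixed across labs, and the benefit may not carry over to P. vivax. He should simulate a smooth decline with his neighbourhood sampling, markers and recombination rate, saving the genealogies. He should then delete true segments younger than 1.5 generations, plus calls overlapping them in the same pair, and run IBDNe on both sets before and after deletion.

A shallower trough makes relatives a possible source in his clinic data. One remaining only in the calls suggests calling errors, while one remaining in true segments suggests the estimator or sampling.

His real segments carry no ages, so he cannot clean them likewise. The report should give the overall trend and claim no near-disappearance without independent support, such as surveillance records.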